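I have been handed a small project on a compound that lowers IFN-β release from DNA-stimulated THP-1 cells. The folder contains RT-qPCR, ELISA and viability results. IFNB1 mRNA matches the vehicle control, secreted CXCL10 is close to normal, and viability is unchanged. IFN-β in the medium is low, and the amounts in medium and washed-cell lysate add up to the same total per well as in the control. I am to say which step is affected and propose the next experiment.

Low secreted interferon with unchanged mRNA makes me ask whether the protein was ever made. When it is missing from both cells and medium, as can happen after transfecting G-rich DNA into monocytes, translation may have shut down globally. CXCL10 can escape that shutdown, so in such a case I would measure translation directly.

Here, though, the medium and lysate add up to the control total. The cells have made the usual amount of IFN-β from the usual amount of message, and the part missing from the medium is still with them. A failure of synthesis would have lowered that total. I have no need for gradients, and I can take the ordinary reading that release is impaired.

I will express the results as the fraction secreted, dividing the amount in the medium by the amount in medium plus lysate. Next I will run a time course with brefeldin A as a positive control for retention, and stain for IFN-β alongside endoplasmic reticulum and Golgi markers to see where it accumulates.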